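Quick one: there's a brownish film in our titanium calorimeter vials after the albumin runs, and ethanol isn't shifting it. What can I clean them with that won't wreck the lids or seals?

Use a protease detergent, such as 1% Tergazyme, freshly made in water at 40 to 50 °C. The film is most likely denatured albumin with some oxidised lipid, and ethanol tends to fix protein in place. Soak the vial bodies for an hour, or overnight if needed, then rub with a cotton swab or sonicate for five to ten minutes. Rinse well under the tap, then several times in ultrapure water, and dry completely, since leftover detergent can harm tissue and moisture upsets the baseline.

Do the lids separately, taking the seals out if they're designed to be removed. Ten minutes in the same solution, lukewarm, followed by a gentle wipe and a thorough rinse is fine for the usual seal materials. Let them air dry, and replace any seal that is swollen, cracked or flattened.

If the film survives, or you have no enzyme cleaner, give the bare titanium bodies 30 minutes in 0.1 M NaOH at room temperature, wearing gloves and eye protection. Warm 1% SDS is a gentler option, though it takes more rinsing. Keep bleach and acetone away from the seals, and avoid abrasives, which scratch the sealing faces, and acidic fluoride cleaners, which attack titanium. Check the manufacturer's guidance before using alkali on anything coated.

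A perfectly smooth, straw-brown tint that resists all this is probably just thickened titanium oxide, which is harmless. Run a cleaned vial with buffer only, weighing it before and after. If the baseline is flat and the weight holds, it's ready to use.

To stop the film returning, rinse with cool water straight after each run, wash with detergent, and only then use ethanol.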